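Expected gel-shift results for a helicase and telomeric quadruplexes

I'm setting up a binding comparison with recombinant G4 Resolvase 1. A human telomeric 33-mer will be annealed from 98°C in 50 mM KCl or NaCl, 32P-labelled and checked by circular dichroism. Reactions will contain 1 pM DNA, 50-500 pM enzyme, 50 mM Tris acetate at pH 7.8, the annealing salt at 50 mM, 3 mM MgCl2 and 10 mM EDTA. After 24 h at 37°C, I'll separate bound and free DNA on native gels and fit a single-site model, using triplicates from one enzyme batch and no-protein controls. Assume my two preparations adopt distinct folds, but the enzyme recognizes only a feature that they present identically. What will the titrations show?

Let's start with what the enzyme sees. If its recognition feature is presented identically, the two folds should have the same intrinsic affinity. With DNA at 1 pM, we can neglect enzyme depletion, so the fraction bound is approximately enzyme concentration divided by that concentration plus Kd. The excess EDTA and absence of ATP prevent ATP-driven unwinding.

Now we ask what else differs. The enzyme sits in potassium in one series and sodium in the other, so using one batch cancels its initial active fraction but not a cation effect on binding or 24-hour survival. Ionic strength is matched, though, and exchanging these ions at 50 mM usually has modest effects on protein-DNA binding. A severalfold separation would need a specific ion preference that we have no particular reason to expect. Sodium introduced with the EDTA would be shared and is unlikely to displace potassium from its quadruplex.

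The sodium fold is also less stable. If recognition requires folded DNA, we would need about half of it unfolded to weaken apparent affinity twofold. At 37°C both preparations should be mostly folded, so we expect a smaller effect, which circular dichroism in the actual reaction buffer can check.

Finally, this enzyme can bind quadruplexes with picomolar affinity. For illustration, a Kd of 10 pM would give 83% binding at our lowest concentration, leaving little curve to fit and making real differences look small.

Under your assumption, we should see closely overlapping titrations, with similar plateaus and apparent Kd values within roughly twofold, despite distinct circular dichroism spectra. Both may be near saturation from the start, so we should add points below 50 pM, accounting for depletion at the lowest ones. If a large gap appears, we should test a quadruplex that keeps the same fold in both salts before attributing it to topology.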